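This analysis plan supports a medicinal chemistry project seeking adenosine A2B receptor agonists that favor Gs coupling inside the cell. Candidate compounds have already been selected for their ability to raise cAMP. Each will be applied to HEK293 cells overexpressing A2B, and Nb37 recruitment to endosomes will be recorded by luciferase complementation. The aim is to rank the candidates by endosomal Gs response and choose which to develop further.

Ranking will use the response remaining under Gq/11 blockade. Total recruitment could favor the wrong compounds, because most of A2B's endosomal Nb37 signal can depend on Gq/11. Cells will therefore receive 1 µM YM-254890 or 0.1% DMSO from 30 minutes before recording until its end. Each well will be scaled to its baseline, and the vehicle mean from the same pretreatment will be subtracted. Inhibitor curves will then be integrated. Support for this approach is limited to two overexpressed receptors at high agonist concentrations, so paired curves will be inspected for every compound and dose.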